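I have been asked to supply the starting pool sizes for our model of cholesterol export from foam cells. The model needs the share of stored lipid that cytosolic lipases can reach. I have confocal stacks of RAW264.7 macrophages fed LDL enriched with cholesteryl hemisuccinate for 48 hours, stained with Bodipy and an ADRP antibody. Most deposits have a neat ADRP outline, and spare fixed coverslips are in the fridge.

My pool size depends on where those deposits are. With this loading, ADRP can form convincing rings around lipid that other evidence places in endolysosomes. If I equate rings with droplets, I could assign most of the lipid to enzymes that cannot reach it, and the fitted export rates would inherit the error.

I will therefore stain the spare coverslips for LAMP-2, ADRP and Bodipy together, then draw intensity profiles across the ringed deposits in single slices. LAMP-2 peaks on both sides of the core mean an endolysosome, whatever ADRP shows. I also need cells fed acetylated LDL, so I can set a ring threshold that leaves true droplets negative.

For each cell, the model gets the ADRP-positive, LAMP-2-negative volume divided by total Bodipy volume. Double-positive and unresolved volumes stay separate. Until then, I cannot supply a cytosolic pool.

The evidence is narrow and other labs' results are mixed, so this may not hold here. I will check with a 96-hour chase without particles, which should deplete droplets and leave trapped lipid.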